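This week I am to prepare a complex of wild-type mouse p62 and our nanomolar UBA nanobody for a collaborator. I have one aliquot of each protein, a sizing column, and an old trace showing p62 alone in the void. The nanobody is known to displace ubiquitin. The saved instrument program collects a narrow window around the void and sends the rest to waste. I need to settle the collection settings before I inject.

I need to widen that window. A UBA nanobody can break up p62 oligomers despite an intact PB1 domain, so the complex may elute much later. I will run the assembly-defective K7A/D69A mutant as a marker, add excess nanobody to the wild type, and collect from the void through free nanobody. On gels, I will look first for full-length p62 at and just before the mutant's position. Only one nanobody is known to do this, so ours may not, but a distant epitope is no guarantee that the oligomers survive.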